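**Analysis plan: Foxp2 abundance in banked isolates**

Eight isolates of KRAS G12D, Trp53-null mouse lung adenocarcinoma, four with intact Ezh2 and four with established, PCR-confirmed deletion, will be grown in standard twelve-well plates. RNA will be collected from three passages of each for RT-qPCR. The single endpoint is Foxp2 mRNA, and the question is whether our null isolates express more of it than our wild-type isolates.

Monolayers misrepresent these tumors for responses such as Hox induction, which follows Ezh2 deletion on plastic but is absent from tumoroids and tumors. Our only endpoint is Foxp2, which rises in all three settings, so standard plates are suitable.

We will subtract the mean reference-gene Ct from the Foxp2 Ct and average these ΔCt values across passages for each isolate. Expecting higher expression in the nulls, we will compare the four values per genotype by Welch's t test and report the fold change as 2^(−ΔΔCt), with its 95% confidence interval.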